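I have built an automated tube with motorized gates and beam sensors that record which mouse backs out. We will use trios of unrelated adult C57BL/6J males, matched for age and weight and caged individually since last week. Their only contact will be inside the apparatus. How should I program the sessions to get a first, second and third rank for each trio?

The most useful sessions will happen outside your apparatus. Sensors record retreats precisely, but strangers meeting only in a tube are unlikely to settle within a week, probably for lack of territorial experience.

Book six resident-intruder encounters per trio first, so that each male hosts both opponents. Give each visit 30 to 60 minutes under dim red light, then return the visitor to his own cage. From video, total each animal's fleeing, avoidance, curling and upright fending. His fraction of the pair's defensive time is your predictor, with higher fractions pointing to lower rank. Do not substitute attack counts or body mass.

Next, program seven or more days with two round robins each, the second in reverse order. Give each pair a counter that rises when the winner repeats, stops at three and resets to zero on reversal. Report ranks only when the counters exceed random simulations and the order has lasted four round robins.

Findings differ among laboratories, so test the benefit on your rig against tube-only trios run over the same period.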